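A hearing researcher would naturally assume that a listener who calls a tone "rising" has heard it rise. But listeners also say this of tones that are simply high, so a steep fall reaching into high pitches can be labelled a rise. Any measure that responds to a side property favours the cases that have plenty of it.

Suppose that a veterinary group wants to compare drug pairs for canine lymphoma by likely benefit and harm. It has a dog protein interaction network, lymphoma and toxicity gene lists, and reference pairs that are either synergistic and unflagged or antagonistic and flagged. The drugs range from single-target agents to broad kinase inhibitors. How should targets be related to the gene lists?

Consider what the obvious choice, shortest-path closeness, would respond to.

- The answer "rising" corresponds to a verdict of "near toxicity genes".
- The tone's real direction corresponds to real risk.
- Its height may correspond to the number or centrality of targets.

In human networks, synergistic unflagged pairs tend to be closer to toxicity genes as well as disease genes, so closeness can condemn good candidates. The cause is unproven, and in dogs the effect itself is only a suspicion. Check it with unrelated gene sets and random targets matched for number and connections.

Tones can be matched for pitch range, but matching targets may not restore the expected order. Instead, try a random walk from the targets with restart probability 0.5, followed by separate disease and toxicity enrichment among the genes most strongly reached. If this transfers, synergistic references should lead on lymphoma genes and flagged ones on general toxicity. Withhold heart and nerve predictions, which can remain inverted even in humans.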